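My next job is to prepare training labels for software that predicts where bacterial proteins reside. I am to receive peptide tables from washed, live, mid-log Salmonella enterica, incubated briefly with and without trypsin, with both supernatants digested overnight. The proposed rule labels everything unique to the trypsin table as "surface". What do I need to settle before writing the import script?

That rule could teach the model to confuse secretion with surface location. In Salmonella enterica handled this way, secreted FlgM and, in certain strains, Sip proteins are found with trypsin and missed in the digested control. I can't tell why from these tables, so I can't derive a location from the difference.

My script will first compare known secreted proteins across both tables. Trypsin-only ones will be marked "protease-dependent recovery" and withheld from both surface and non-surface training labels. I will assign "surface" only to candidates backed by an independent localisation method.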